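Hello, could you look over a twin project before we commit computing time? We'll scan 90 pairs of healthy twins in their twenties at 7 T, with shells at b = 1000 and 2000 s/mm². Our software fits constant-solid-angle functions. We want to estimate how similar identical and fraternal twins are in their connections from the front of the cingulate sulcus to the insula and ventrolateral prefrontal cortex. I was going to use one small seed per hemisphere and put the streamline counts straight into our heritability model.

Settle the tracking before you model the counts. With your acquisition and model, the insular route will probably be absent in about seven people out of ten. Deep frontal white matter is dominated by orientations running front to back, which keep streamlines from moving outward. Two twins could therefore match at zero simply because tracking failed in both.

1. **Run a baseline.** Use your normal constraints and a seed 5 mm across on the white matter surface at the sulcus tip. If both routes are consistently present, use those counts.

2. **Otherwise, outline the crossing.** In the tip's coronal plane, join the top of the orbitofrontal cortex to the cingulate surface with a horizontal line. Make it the bottom edge of a square, then grow the square equally forward and backward into a cube. Keep only white matter.

3. **Bring everyone into register.** Directions must match as well as positions. You can use order-6 functions evaluated on 362 shared directions.

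4. **Reweight.** This is the decisive step. Calculate the standard deviation across the whole sample for each voxel and direction. In each twin's native space, divide the corresponding amplitudes within the region by it. Set a minimum for near-zero denominators and rescale each voxel to its former total.

5. **Retrack with the baseline settings.** Take densities from probabilistic runs and examine trajectories with deterministic ones. Expect the insular route to return in roughly nine-tenths of those who lacked it.

6. **Test selectivity.** Recovery alone doesn't show that the streamlines trace axons. Simply flatten the same region in a separate run, and compare counts in both targets and a lateral area known from tracers to be weakly connected. Adopt reweighting if it discriminates better. If flattening matches it, try a sharper model or higher b-values.

If you adopt it, cite macaque tracing as the evidence for the pathways and publish heritability estimates from both the original and reweighted counts.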